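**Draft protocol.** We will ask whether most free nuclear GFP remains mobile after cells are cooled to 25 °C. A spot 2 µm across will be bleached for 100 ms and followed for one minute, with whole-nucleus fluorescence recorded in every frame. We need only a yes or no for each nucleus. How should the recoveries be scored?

**Comments.** Fading during imaging is the obvious worry, but the whole-nucleus signal corrects for it.

The curve merges molecules that may travel at different speeds, and a lagging few can distort any single rate drawn from it. A few percent of slow GFP can lower a fitted diffusion coefficient without any change in the fast one. Labs disagree about that pool, so check for it whenever coefficients are being compared.

Your answer, however, depends only on the plateau. Even molecules moving at 1 µm²/s refill this spot well within a minute, and a few percent could not make a mobile population look mostly immobile. Ordinary scoring will do.

1. Subtract background and divide the spot signal by the whole-nucleus signal.
2. Normalise to the pre-bleach value.
3. Divide the recovered intensity by the initial drop.
4. Score values clearly above one half as mostly mobile.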